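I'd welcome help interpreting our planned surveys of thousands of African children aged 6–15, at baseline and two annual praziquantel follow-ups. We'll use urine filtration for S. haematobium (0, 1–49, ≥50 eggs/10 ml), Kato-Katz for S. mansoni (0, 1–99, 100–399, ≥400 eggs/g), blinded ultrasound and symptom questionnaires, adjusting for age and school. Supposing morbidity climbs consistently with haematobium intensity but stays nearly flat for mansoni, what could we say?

Let's start with the bins, since we have three for one species and four for the other. Could that manufacture the contrast? Finer bins can leave a noisy top group, but they wouldn't flatten a real rise from uninfected to heavily infected children. With thousands enrolled, we'd need heavy mansoni infections to be rare for this to matter, and we can check that while also fitting continuous counts.

Next we ask what the measurements capture. Kato-Katz misses light infections and varies daily, which softens a gradient but is unlikely to erase a strong one. Timing matters more. Bladder lesions and haematuria follow current egg deposition and improve fairly quickly after praziquantel. Periportal fibrosis builds over years and regresses slowly, while diarrhoea and abdominal pain have many causes. So we'd examine baseline separately from the treated rounds.

If the pattern holds there too, we can say that current intensity categories track measured morbidity well for haematobium and poorly for mansoni in these schoolchildren. That supports haematobium intensity as a programme indicator and suggests mansoni needs more direct morbidity measures. We couldn't conclude that mansoni is harmless or that treating it fails to prevent later liver disease.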